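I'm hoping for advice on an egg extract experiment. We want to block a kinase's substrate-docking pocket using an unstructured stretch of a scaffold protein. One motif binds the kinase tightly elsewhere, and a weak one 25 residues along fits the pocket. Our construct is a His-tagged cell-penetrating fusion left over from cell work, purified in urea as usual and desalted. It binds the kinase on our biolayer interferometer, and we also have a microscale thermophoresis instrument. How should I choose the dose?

Make a native batch first, and choose the dose from competition at the pocket. Your sensor shows that the fusion attaches, which the tight motif can do alone. Reaching the pocket may require local structure that urea removes and desalting does not restore. You could then coat the kinase with fusion, leave the pocket largely open and wrongly conclude that docking is unimportant. Any benefit of denaturation for cell entry is irrelevant in an extract, and you cannot assume refolding there.

1. Lyse cold with lysozyme, and keep urea, guanidine and heat away from the protein, including during storage. For nickel resin, use 50 mM phosphate at pH 8 with 300 mM NaCl. Include imidazole at 10 mM to lyse, 20 mM to wash and 250 mM to elute.

2. Purify two controls identically, one without the pocket motif and one with the tight motif inactivated.

3. Obtain overall dissociation constants by thermophoresis at equilibrium. Avoid rinsed endpoints, which overstate differences in how fast complexes fall apart.

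4. Label a short peptide that binds only the pocket, and measure its Kd for each kinase batch. If Kd is around 10 µM, try 1 µM probe with 4 µM kinase.

5. Titrate unlabeled fusion into that mixture, scaling the signal between free and saturated probe to get bound probe, B. With total kinase P, probe L and fusion C, compute free kinase R = Kd × B/(L − B), bound fusion X = P − B − R, and Kc = R × (C − X)/X.

6. Look for a Kc close to the overall dissociation constant and for weaker binding by the deletion control. A disproportionately high Kc suggests poor cooperation, whereas uniform weakening suggests less active protein. With a good batch, start your dose series above both Kc and the extract's kinase concentration.

7. Before using the old stock, compare its competition curve with the native one and confirm its intact mass, since truncation could mimic the defect. It may prove fine, as this effect is thinly documented and its structural cause is inferred.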